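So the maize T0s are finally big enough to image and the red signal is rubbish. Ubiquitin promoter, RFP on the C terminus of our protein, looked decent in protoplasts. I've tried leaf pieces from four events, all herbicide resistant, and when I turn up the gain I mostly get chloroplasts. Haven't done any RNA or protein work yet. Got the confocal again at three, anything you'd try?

My bet is a weak fusion signal swamped by chlorophyll, so change the tissue and detection window first.

1. Bring young root tips or pale inner sheath, plus matching wild type. Mount fresh in water.
2. Excite at 561 nm and collect about 580 to 630 nm, cutting out most chlorophyll emission.
3. Use the most sensitive detector, a pinhole around 2 Airy units and four line averages. In leaves, focus on the epidermis.
4. Run a lambda scan on anything doubtful. Chlorophyll peaks near 680 nm.

Screen every event you can, since herbicide resistance doesn't guarantee your fusion is expressed. Freeze tissue today too. If roots are also blank, run RT-qPCR and a western: no transcript suggests silencing or a broken cassette, while transcript without protein suggests an unstable fusion.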